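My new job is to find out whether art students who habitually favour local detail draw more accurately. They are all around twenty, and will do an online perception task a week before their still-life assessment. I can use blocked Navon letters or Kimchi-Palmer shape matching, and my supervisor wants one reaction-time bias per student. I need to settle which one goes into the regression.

My first instinct is to take the better split-half, but I need a score that still describes the student next week. At this age, Navon reaction-time bias retests at only about 0.4, although its halves agree fairly well. Single-match reaction-time bias retests at about 0.7, with an uncorrected split-half somewhere around 0.4. I mustn't read that last figure as a ceiling, since it comes from half-length scores.

So I'll shuffle 32 single-match trials together with 32 free-choice trials. Each will show the reference for 250 ms, a blank for 250 ms, and then both options until the student answers. From correct single-match trials, I'll take median local reaction time minus median global reaction time. Lower values will mean a stronger lean towards detail.

Could I substitute matching accuracy? No, it repeats no better than Navon does. Nor can I present my result as being about Navon bias, because the two tasks' biases show little or no positive correlation.

I'll register single-match reaction-time bias as the predictor and phrase the hypothesis in terms of shape matching.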